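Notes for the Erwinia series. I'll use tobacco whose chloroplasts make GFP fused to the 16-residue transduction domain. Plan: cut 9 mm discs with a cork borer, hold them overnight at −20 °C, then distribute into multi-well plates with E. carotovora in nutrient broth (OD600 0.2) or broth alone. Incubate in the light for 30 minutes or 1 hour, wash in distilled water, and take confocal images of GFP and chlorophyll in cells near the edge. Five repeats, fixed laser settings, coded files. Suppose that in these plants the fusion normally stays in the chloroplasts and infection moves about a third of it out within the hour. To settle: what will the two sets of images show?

I need the GFP to be inside intact chloroplasts, in living cells, when the bacteria arrive, so I'll follow a disc up to that point. The cork borer crushes cells at the rim, and those could release GFP without any infection. That damage should reach only a cell or two inward, though, and the broth controls share it. In fresh tissue I could avoid it by imaging intact cells just behind the cut.

The night at −20 °C worries me much more. Tobacco is not freezing tolerant, and these discs have no cryoprotectant. Ice formation, dehydration and thawing will rupture the plasma membrane, tonoplast and chloroplast envelope across the disc. A soluble stromal GFP fusion can then diffuse out within minutes, while chlorophyll stays in the thylakoid membranes, so the chloroplasts may still look deceptively recognisable. To hide a shift of one third, freezing would only have to release a comparable share, and I expect it to release most. The dead cells also cannot mount an active response to Erwinia, and the broth and water wash will carry off some of the freed protein. Fixed settings and coded files would simply record that damage faithfully.

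I therefore expect the two sets to look much alike at both 30 minutes and 1 hour, with red chloroplasts or their remnants largely depleted of GFP, and green signal that is diffuse, patchy or faint. I won't see the contrast between retention in the controls and one third released by infection, and that would not mean infection has no effect.

I'll drop the freezing and cut discs fresh, or keep them moist and unfrozen if they must wait. Before adding bacteria, I'll confirm that GFP coincides with chlorophyll, then score intact cells behind the rim. Under those conditions the controls should retain their GFP and the infected discs should lose about a third from their chloroplasts by one hour.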